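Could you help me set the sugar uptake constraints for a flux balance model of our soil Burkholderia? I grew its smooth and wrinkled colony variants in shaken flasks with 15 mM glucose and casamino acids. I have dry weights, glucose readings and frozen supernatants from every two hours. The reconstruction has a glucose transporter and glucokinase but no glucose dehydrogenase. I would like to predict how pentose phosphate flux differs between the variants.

Assay those supernatants for gluconate before constraining anything. Even without an annotated dehydrogenase, Burkholderia can leave roughly a third to nine tenths of its glucose outside as gluconate, depending on the variant, and use it later. Glucose slopes would then feed your model carbon the cells had not consumed. That range rests on narrow evidence, so measure both variants.

At each time, calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Divide each interval's fall in S by its duration and mean dry biomass in g/L. Use that rate, in mmol/g/h, to constrain total sugar uptake.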